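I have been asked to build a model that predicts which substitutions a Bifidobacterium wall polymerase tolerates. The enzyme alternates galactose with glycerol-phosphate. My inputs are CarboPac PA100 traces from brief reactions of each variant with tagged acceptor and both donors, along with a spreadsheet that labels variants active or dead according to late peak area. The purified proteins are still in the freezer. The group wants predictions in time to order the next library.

Both donors were present and the reactions were brief, so a slow variant's products could be sitting inside the acceptor peak. Galactose reduces retention, glycerol-phosphate increases it, and on short chains the two can cancel through five or more repeats. If I train on these labels, my model may learn that slow means dead. I need to rescore the negatives by PAGE first.

I will begin by checking that short products separate from acceptor on the gel. For standards, I can alternate single transfers using mutants with one working transferase domain, filtering out the enzyme between steps.

Next I will repeat the reactions with 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor, adjusting from a wild-type time course. Extra enzyme risks chains that start without acceptor, while scarce donor keeps products short. My controls will be wild type, no enzyme, no acceptor and each donor alone.

Each quenched sample gets an equal volume of 2 M sucrose and goes on a 25% polyacrylamide gel that also carries unreacted acceptor. I will scan the tag before staining with Alcian blue and silver. The stain is the proven readout, though fluorescence should help with tiny products and exclude untagged polymer. My active label will require an acceptor-dependent ladder or smear that differs from both acceptor and single-transfer controls. Those lanes define the positions, since tag and charge both influence migration.

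Ambiguous variants can return to HPLC with only the donor their acceptor needs next. An earlier peak for galactose, or a later one for glycerol-phosphate, establishes one transfer only. To look for polymerization, I can incubate overnight with a hundredfold donor excess and check for late material.

This behavior is documented for just one polymer family and column type, so I will inject my standards to measure our own blind range. Model fitting comes after the labels are corrected.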